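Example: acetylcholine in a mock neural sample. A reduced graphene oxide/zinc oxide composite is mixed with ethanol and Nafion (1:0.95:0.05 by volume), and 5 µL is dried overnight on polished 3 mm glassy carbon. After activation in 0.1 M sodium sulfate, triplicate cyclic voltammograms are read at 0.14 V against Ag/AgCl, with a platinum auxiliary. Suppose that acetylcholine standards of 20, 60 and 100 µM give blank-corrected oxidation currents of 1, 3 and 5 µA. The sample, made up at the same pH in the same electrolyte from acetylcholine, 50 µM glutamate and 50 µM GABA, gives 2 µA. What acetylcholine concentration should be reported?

The standards lie on a line through the origin with a slope of 0.05 µA per µM, so 2 µA corresponds to 40 µM, provided that the sample responds as the standards do.

Depletion or saturation could break that correspondence. A few microamps flowing for a few seconds consumes roughly 0.1 nmol per scan, against 200 nmol in an assumed 5 mL of sample, so triplicate scans barely change the bulk concentration. The Nafion holds roughly 5 nmol of exchange sites, assuming a 5% stock, and acetylcholine cations could occupy them. However, they compete with the same 0.2 M sodium in every solution, and the response remains linear to 100 µM, well above the sample reading.

The amino acids could also interfere, especially since acetylcholine is not readily oxidised and its signal probably depends on the composite surface. Together they would need to contribute about 0.2 µA to shift the result by 10%. Neither is readily oxidised at 0.14 V, and near neutral pH Nafion tends to exclude anionic glutamate and has little affinity for zwitterionic GABA. Their combined 0.1 mM is also two thousand times below the sodium concentration, so they add negligible competition for exchange sites. Appreciable interference is therefore unlikely.

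The sample is within the linear range and matches the standards in pH and electrolyte. The concentration to report is about 40 µM acetylcholine.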